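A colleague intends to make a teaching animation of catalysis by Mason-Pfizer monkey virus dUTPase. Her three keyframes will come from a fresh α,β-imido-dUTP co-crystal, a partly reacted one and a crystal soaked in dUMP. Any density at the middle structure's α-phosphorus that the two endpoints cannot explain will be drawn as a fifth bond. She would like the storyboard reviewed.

A partly reacted crystal averages sites that hold substrate with sites that hold product. In this system, the map has an extra peak that soaked dUMP misses but dUMP from fully aged co-crystals fills, so her rule could animate a bond that isn't there. She should keep sibling co-crystals for over 4 days, until omit maps lose the β- and γ-phosphates, and use their product pose. Fit the middle structure as substrate plus that product, with the leaving group setting the substrate share. If this explains the density, omit the pentacovalent keyframe.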